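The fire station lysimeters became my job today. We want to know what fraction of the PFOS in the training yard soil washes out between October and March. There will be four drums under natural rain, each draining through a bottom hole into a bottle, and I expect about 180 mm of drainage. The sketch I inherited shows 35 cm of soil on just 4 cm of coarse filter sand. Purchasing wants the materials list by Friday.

Four centimetres looks harmless, but I should put a number on it. If that sand drains, PFOS will gather on its air-water interfaces. The delay, expressed as drainage, is thickness × (water content + partition coefficient × interfacial area per volume). Starting values give 4 cm × (0.07 + 0.15 cm × 43 cm⁻¹), or 26 cm. That is 260 mm against my 180 mm! I could collect nearly clean water all winter and wrongly call the PFOS immobile.

The estimate is uncertain severalfold, and a capillary fringe above the hole might keep this bed wet enough to retain far less. I would need its retention curve to judge that. Still, I can only afford a delay of about 18 mm, a tenth of my drainage, so I will drop the sand and order fine stainless mesh and perforated plates.

That design is unproven. I will drip PFOS and bromide through a spare base at rainfall rates and compare their arrival, since flooding it would remove the very interfaces I am checking for. In March, I will extract everything beneath the soil, pore water included, for the mass balance.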